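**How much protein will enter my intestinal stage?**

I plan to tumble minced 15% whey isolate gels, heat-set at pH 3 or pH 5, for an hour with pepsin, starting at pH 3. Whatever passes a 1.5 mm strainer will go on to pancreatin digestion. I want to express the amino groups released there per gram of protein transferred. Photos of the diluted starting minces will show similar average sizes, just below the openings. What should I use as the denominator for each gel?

Use the protein you measure in the filtrate. Your photos would tempt you to use the whole starting amount for both gels. That works for the pH 5 mince, which passes completely. After an hour of tumbling at 20 rpm, however, roughly a fifth of the pH 3 gel's nitrogen remains on the mesh, perhaps because the pieces clump. Counting it as transferred would make that gel's release per gram about a fifth too low.

Strain duplicate digests at your transfer time, giving each an equal, small water rinse. Weigh aliquots without delay and assay nitrogen. Subtract the nitrogen in a blank of enzyme and fluids from the filtrate total, then divide by the fresh mince's nitrogen. Multiply that fraction by the starting protein, allowing for any filtrate you remove, to obtain your denominator.

Measure free amino groups at transfer too, because passage does not tell you how much hydrolysis has already occurred.

Check the passing fraction against the photos. If they disagree, normalise to the sieve result and report your gastric method alongside it.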